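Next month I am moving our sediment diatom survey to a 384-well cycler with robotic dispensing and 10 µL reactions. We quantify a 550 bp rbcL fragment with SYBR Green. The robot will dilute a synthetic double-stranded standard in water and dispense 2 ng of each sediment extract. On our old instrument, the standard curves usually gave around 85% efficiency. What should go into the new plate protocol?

Have the robot dispense one master mix supplying 0.5 ng of non-target DNA per well, or 0.05 ng/µL, to standards, sediments and blanks alike. On either cycler, long targets in almost DNA-free wells can amplify sluggishly, so an acceptable standard curve may still overcount your diatoms. Judge the first plate well by well: fit baseline-corrected log10 fluorescence across four to six exponential cycles, and take 100 × (10^slope − 1) as percent efficiency. Standards should match sediments. The benefit is not established for every mix, so include carrier-free wells initially.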